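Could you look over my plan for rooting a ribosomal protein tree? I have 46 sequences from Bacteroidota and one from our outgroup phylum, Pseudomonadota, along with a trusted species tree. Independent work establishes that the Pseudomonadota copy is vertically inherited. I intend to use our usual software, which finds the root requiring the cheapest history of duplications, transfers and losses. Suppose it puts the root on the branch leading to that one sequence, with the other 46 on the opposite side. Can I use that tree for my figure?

Yes, you can. A root beside a single sequence deserves a second look, because heavy horizontal transfer pushes parsimonious reconciliation roots toward the tips. In simulated prokaryotic families, loss/duplication/transfer costs of 1/2/5 give more accurate roots than the default 1/2/3, even when transfer is frequent, so 1/2/5 is the setting to use for rooting in general. It only partly removes the skew. Families with heavy transfer, or with moderate transfer and reconstructed trees, call for minimal ancestor deviation (MAD), which roots by branch lengths.

What settles your case is the identity of the lone sequence. It is your only representative of the outgroup phylum, and you have separate evidence that it descended vertically. The deepest split in your sample should therefore have one sequence on one side and 46 on the other. That imbalance comes from your sampling and is no sign of a transfer artefact.

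Confirm that the tip label is the Pseudomonadota sequence, and state its vertical inheritance in the legend. Then draw the figure with the root where the software put it.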